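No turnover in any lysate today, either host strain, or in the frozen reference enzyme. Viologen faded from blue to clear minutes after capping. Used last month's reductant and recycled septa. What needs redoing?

Remake the reductant and replace the septa, but keep the lysates. Viologen going from blue to clear means it has been reoxidized, most likely by air leaking through used septa, with too little active reductant left to mop it up. Since the reference failed too, today's run tells you nothing about either strain.

Use new butyl stoppers and crimps, and sparge the buffer with oxygen-free nitrogen for about 30 minutes. If your substrate is volatile, add it after sparging and use new PTFE-faced seals. Prepare titanium(III) citrate fresh near pH 7 or, if you use dithionite, dissolve it in anoxic buffer near pH 8 just before use. About 2 mM titanium citrate with 1 to 2 mM methyl viologen is a reasonable start for a product-based assay. For an absorbance assay, add only enough reductant to give a stable, readable blue.

Before spending any enzyme, cap a few vials of buffer, viologen and fresh reductant, pierce them as you normally would, and check that they stay blue for the full assay time. Scattered fading points to seals, while uniform fading points to oxygen in the buffer, headspace or gas line. Check the final pH too, because both reductants weaken in acid. If the colour goes only when substrate is added, remake that stock anoxically.

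Once the blanks hold, run a newly thawed reference aliquot beside a no-enzyme control. If it turns over, repeat the lysates, keeping them sealed on ice meanwhile or freezing them anoxically if the repeat must wait. If the vial stays blue but makes no product, check the substrate stock and run a product standard before blaming the reference.

You only need new lysates if the reference works and they still fail, particularly if they were stored under the same recycled septa, since oxygen damage can be permanent.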